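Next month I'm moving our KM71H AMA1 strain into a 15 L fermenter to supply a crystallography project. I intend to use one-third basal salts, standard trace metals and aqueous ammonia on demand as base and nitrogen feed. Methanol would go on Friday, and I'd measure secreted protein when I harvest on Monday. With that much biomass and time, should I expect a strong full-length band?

Move the induction to weekdays and sample every few hours for a reducing gel and ammonium. AMA1 in a culture like yours can build up and then be wholly digested with little warning. Monday's lane might be empty, and you would wrongly blame expression.

Should the band fade away, earlier ammonium exhaustion would support nitrogen shortage, while ample ammonium would suggest looking elsewhere. Your first test is then 5 g/L ammonium chloride, present from the beginning, against both 5.5 g/L sodium chloride and no addition. The loss must recur with no addition. If only ammonium chloride protects, ammonium is implicated. If both salts do, suspect a salt effect, and if neither does, seek another cause.

The supplement's own role is likely but unconfirmed, whereas the complete process does preserve product, roughly half of it clipped after purification. For your crystallography supply, copy that process whole: one-fifth salts, 5 g/L ammonium chloride, EDTA, reduced copper and cobalt, pH 6 and 30°C. Induce at OD600 220 to 240, adapt for 4 to 6 hours, and harvest after another 12 to 16 hours near 0.07% v/v methanol.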